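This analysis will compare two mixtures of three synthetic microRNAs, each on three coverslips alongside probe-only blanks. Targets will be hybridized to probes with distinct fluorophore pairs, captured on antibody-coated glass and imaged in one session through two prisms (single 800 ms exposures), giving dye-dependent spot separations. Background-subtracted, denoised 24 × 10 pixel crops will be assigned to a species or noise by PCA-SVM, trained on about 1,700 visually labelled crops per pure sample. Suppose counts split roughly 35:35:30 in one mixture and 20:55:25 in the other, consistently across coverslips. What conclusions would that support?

Each microRNA first pairs with its probe, then diffuses until an antibody holds it at the glass. A duplex of roughly 22 base pairs should stay paired through transfers and waiting in ordinary saline buffer. Its sequence may affect how readily it is captured, so count shares need not equal molar shares. However, it meets the same probe and surface in either mixture, so that preference largely cancels when you compare species ratios between them.

During its 800 ms exposure, one dye might blink or bleach, leaving a faint pattern that the classifier rejects or assigns to another species. Yet the spot separation is fixed by the dyes and prisms, and a molecule that loses a spot is more likely to be rejected than to mimic another pair. With one session and one classifier, an isolated molecule also faces the same error rates in either mixture. Such shared confusion generally shrinks differences. Creating your 20-point shift would require about a fifth of all calls to change identity in just one mixture, on all three coverslips, which is implausible.

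With blanks low, your result would support a real difference in composition that the method reproducibly resolves. The second mixture is relatively richer in the second microRNA and poorer in the first, their count ratio rising from 1 to about 2.75, while the third's share falls modestly. Report these as shares of detected molecules, since converting them to molar proportions requires calibration against your known inputs.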